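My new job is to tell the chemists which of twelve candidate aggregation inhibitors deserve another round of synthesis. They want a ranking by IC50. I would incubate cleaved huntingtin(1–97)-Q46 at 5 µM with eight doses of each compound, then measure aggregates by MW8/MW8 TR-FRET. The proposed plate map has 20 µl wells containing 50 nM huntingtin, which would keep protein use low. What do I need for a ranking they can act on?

I need partial inhibition to remain measurable. This assay detects nothing below roughly 40 nM monomer equivalents, so at 50 nM a modest decrease would look like complete inhibition and distort every IC50. Several hundred nanomolar to 1 µM is the range to use. At 1 µM, an 80% decrease still leaves about five times the limit. I'll titrate the vehicle control to locate the proportional range, scaling the antibodies to 3.3 ng MW8-terbium and 33 ng MW8-d2 per well. Then I'll read all twelve compounds near the top of that range, aiming for 1 µM.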